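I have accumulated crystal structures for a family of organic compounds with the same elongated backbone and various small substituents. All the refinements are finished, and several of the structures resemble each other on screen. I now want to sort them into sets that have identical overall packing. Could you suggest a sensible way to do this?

Work pair by pair, and make each pair clear two hurdles before it enters a set.

The first is a 3-D construct in XPac that accounts for all the molecules. Select equivalent backbone atoms, begin with the standard tolerances, and view what was actually matched. The program can declare three-dimensional similarity from every other molecule, with an excellent dissimilarity index, even though those in between are arranged differently.

The second is an overlay in Mercury's packing comparison with no molecule unmatched. Allow for the chemical differences, use 20% distance and 20° angle tolerances, and ask for 20 to 30 molecules, favouring 30 if your backbone is very long. The preset 15 can be confined to a double layer and so leave its stacking untested. Look at the cluster, and increase its size if it is still confined.

Tabulate the match counts with their RMSDs, and follow up any axis that doubles when the cells are set alike. Where the programs disagree, name the particular layer or subset in common, because different pairs may share different ones.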